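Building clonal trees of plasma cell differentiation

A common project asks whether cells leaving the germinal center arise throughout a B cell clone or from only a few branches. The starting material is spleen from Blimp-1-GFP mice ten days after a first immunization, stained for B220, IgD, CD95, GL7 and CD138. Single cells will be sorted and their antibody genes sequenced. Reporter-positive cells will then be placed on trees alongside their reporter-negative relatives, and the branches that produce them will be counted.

A branch can be scored as productive only if its differentiating cells were collected. Germinal center cells appear to give up GL7 as Blimp-1 climbs, so sampling through a standard GL7-positive gate can make a branch with advanced descendants look unproductive. Removing the GL7 criterion altogether adds mostly germline cells, probably extrafollicular, that could be mistaken for early exits near the root.

Begin with B220-positive, IgD-low, CD95-positive cells and display GL7 against GFP. Fix the detection threshold with wild-type germinal center cells, and let CD138, found mainly on bright cells, guide the division between dim and bright. Sample both GL7-positive reporter fractions and the GL7-low or negative bright fraction, plus reporter-negative germinal center cells. Omit GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are largely unmutated this early.

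Before building trees, sequence a few cells from every fraction, including those omitted, because support for these boundaries is slender. Compare their mutations with the error background in follicular B cells. Remember that mutation suggests germinal center origin without proving it.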